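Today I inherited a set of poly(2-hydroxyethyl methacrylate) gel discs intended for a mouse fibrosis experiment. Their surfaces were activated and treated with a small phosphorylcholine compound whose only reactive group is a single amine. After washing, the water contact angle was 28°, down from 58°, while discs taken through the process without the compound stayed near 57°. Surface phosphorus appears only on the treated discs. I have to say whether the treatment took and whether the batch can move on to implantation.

A large gain in wetting on a zwitterionic implant deserves a moment's thought. When chains are polymerized outward from a gel with nothing to limit their length, they can build a rough layer micrometres deep. That surface wets beautifully and can still attract more fibrosis than bare gel. In that situation I would add sacrificial initiator to hold the chains near ten units.

These discs were never in a grafting polymerization, though. A compound with one reactive amine attaches once and stops, so there are no growing chains to build such a layer. Free initiator would have nothing to control.

I can therefore read the data in the ordinary way. The lower angle shows a more hydrophilic surface, the process control shows that handling alone did not cause it, and the phosphorus supports attachment. I will record the treatment as successful and release the batch after our routine sterility and endotoxin checks. The implantation can proceed as planned, with untreated discs alongside to show whether capsule formation actually changes.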